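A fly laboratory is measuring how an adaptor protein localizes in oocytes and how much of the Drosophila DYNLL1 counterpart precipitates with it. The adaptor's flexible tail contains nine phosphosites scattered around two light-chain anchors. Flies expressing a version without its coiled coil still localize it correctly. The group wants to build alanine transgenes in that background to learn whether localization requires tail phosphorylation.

Every alanine substitution removes both a phosphorylation site and a hydroxyl group that binding might need. The light chain holds a strand longer than its anchor, so a change five residues upstream can reduce binding. Losses at tandem motifs accumulate, so mislocalization need not reflect missing phosphate.

It follows that the main transgene should preserve each anchor, five or more upstream residues and a short downstream margin. Alter sites within those windows separately, individually and jointly, comparing localization and binding with parental and anchor-disabled transgenes lacking the coiled coil. Evidence comes from one mammalian pair, so verify binding in flies.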